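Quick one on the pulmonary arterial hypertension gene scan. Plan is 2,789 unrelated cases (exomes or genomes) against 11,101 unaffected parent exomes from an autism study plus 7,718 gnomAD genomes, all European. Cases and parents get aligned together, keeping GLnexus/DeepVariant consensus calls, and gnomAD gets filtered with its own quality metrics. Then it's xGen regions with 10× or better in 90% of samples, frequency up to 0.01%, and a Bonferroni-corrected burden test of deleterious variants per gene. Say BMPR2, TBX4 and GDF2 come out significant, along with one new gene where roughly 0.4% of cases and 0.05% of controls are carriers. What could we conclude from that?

The new signal amounts to roughly 11 or 12 carriers among 2,789 cases and nine among 18,819 controls, an eightfold enrichment. Only about 1.4 case carriers would be expected at the control rate. That gives a p-value of roughly 0.000002 to 0.00001, against a threshold near 0.0000025 for 20,000 genes, so significance would be narrow and could turn on one carrier.

The main competing explanation is unequal detection, since gnomAD is processed separately. However, shared coverage and quality filtering should leave differences of perhaps tens of percent, whereas erasing this effect requires missing nearly seven of every eight control carriers. Even if gnomAD detected none, nine carriers among the jointly processed parents would give 0.08%, still fivefold below cases. A large general bias should also produce many unexpected hits, whereas three of these four are established genes.

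The scan would therefore recover known biology and identify a credible new candidate risk gene, carried by about one in 250 European cases. The eightfold estimate is imprecise and probably inflated by selection for significance. Inspecting carrier reads and comparing synonymous burden would check for a local artefact, while independent replication and segregation or functional evidence would be needed to establish causation.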